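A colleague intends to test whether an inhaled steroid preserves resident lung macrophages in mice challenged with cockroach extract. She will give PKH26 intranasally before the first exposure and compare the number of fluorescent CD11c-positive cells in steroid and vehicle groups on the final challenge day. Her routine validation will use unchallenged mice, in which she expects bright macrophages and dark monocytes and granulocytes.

The drug comparison takes place during challenge, in a gate that includes dendritic cells, while the validation covers neither that time nor those cells. In BALB/c mice receiving house dust mite for two weeks, cells gated as CD11b-positive dendritic cells show a passing PKH26 signal during challenges, with monocytes and granulocytes essentially negative. Cockroach extract may or may not do the same. If it does, a steroid effect on dendritic cells could be reported as an effect on resident macrophages.

The most important revision is to validate during challenge. She should collect dye-plus-extract, dye-plus-saline and extract-only animals together, covering both steroid and vehicle. The second and final challenge days are defensible times, without being known maxima. Three or four animals per group will serve as a first look, although a weak signal could escape and one negative harvest would not clear the dye.

Next, she should assign cells to dendritic, monocyte, granulocyte, alveolar macrophage and interstitial macrophage gates without reference to PKH26. Adding CD11b and MHCII will not be enough, as dendritic cells and interstitial macrophages both carry them. CD68 offers a practical split, with macrophages high and dendritic cells low. The extract-only animals then define positivity.

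Should the dendritic gate light up, stricter CD64 and MerTK gating is the first thing to try, followed by repeating the steroid comparison. Loss of the signal would implicate stray macrophages, and its presence without dye would implicate autofluorescence.

She also needs early measurements of both macrophage compartments. With dust mite, each starts about four fifths labeled after 75 µl of 13 µM dye given 18 hours ahead. The interstitial fraction then drops while the alveolar fraction holds, so a combined figure conceals change. Such a drop could come from recruitment or from dilution of the dye.

The study should proceed with these controls, using labeled counts and fractions of marker-defined macrophages, each compartment set against its own baseline, as the measure of drug effect.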